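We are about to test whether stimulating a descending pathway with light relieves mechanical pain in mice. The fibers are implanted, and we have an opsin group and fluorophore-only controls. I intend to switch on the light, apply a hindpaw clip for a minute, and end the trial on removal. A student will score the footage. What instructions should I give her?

Most people would have her count licking and read a decrease as relief. Yet stronger pain can also lower that count, apparently because the mouse is busy shaking its paw.

Have her time shaking and licking as equally important outcomes. Extend every trial about five minutes past removal, checking that controls calm down well before the end, and score licking there too. If stimulation adds shaking and leaves mice licking afterward, it heightened the response. Relief means less responding, no replacement behavior, and unimpaired movement. Support for this reversal is slim, so compare both behaviors mouse by mouse.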